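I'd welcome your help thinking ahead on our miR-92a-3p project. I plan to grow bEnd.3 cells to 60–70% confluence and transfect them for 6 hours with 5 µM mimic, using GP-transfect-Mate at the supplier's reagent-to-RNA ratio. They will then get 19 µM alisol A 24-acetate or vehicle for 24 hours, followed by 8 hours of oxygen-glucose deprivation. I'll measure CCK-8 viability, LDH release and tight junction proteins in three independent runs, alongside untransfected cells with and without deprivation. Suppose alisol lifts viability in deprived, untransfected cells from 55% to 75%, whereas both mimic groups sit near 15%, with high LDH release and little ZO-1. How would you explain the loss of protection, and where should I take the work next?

The tempting explanation is that alisol protects by lowering miR-92a-3p, so that supplying the mimic overrides it. Yet the mimic also takes vehicle-treated cells from 55% to 15% viability, indicating substantial additional injury.

The dose offers a strong explanation. Mimics are usually applied at roughly 10–100 nM, so 5 µM is 50 to 500 times higher. Keeping the supplier's ratio raises the cationic transfection reagent by the same factor. Six hours of that exposure is likely to damage membranes regardless of sequence, while excess RNA can saturate Argonaute and provoke innate immune responses. This could account for the entire drop, and untransfected controls cannot separate it from a microRNA effect. High LDH and little ZO-1 would follow from dying, detaching cells, leaving alisol little to rescue. A specific effect of miR-92a-3p remains possible, but would be hidden.

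The loss of protection is therefore most likely transfection toxicity and would not establish the pathway. The first step is to check whether 5 µM was meant as a stock concentration. The mimic should then be titrated at about 10–50 nM with a normal reagent amount per well, alongside reagent-only and matched negative-control mimic groups. Viability and LDH should be checked before deprivation, choosing a dose that represses a target or reporter without injury. The alisol experiment can then be repeated. Protection that persists with control mimic but weakens with miR-92a-3p would support involvement, especially if alisol lowers the endogenous microRNA and an inhibitor reproduces the benefit.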